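## Albumin grade affects brightness

When making red-emitting gold nanoclusters in bovine serum albumin (BSA), it is unsafe to treat grades as interchangeable or assume that fatty-acid-free protein is best. In alkaline microwave synthesis, adding palmitic acid to defatted BSA raises quantum yield, by about a quarter at six molecules per protein. Addition before or immediately after synthesis works equally well.

Among non-defatted products, ≥96% BSA gives roughly 30% lower quantum yield than ≥98% BSA, though the responsible component is unknown. Non-defatted ≥98% BSA also slightly outperforms its defatted counterpart, on the evidence of a single product comparison.

## What to do

1. Prepare solutions in deoxygenated deionized water, using ≥98% BSA.
2. Vigorously stir 1 mL BSA (40 mg/mL) with 1 mL chloroauric acid (10 mM) for 90 seconds.
3. Add 0.2 mL of 1 M sodium hydroxide and stir for 90 seconds.
4. Microwave at 150 W for 10 seconds, rest for 20 minutes at room temperature, and store at 4 °C.
5. On day four, dilute to 1 mg/mL protein, excite at 280 nm, and measure the 650 nm band against tryptophan (quantum yield 0.12).

With defatted BSA, add six molar equivalents of palmitic acid before or immediately after synthesis. This is about 62 µL of a 15 mg/mL ethanol stock per 40 mg BSA.

## Why it might work

Albumin binds long-chain fatty acids at hydrophobic sites and is stabilized by them. One possible explanation is that they make the clusters' surroundings more rigid or less polar. Alternatively, ethanol or palmitate acting as a surfactant could change how many emitting clusters mature. The addition works in this recipe either way.

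If your system differs or the gain fails to appear, split fresh defatted-BSA batches into untreated, ethanol-only and six-equivalent palmitic acid portions, in triplicate, and compare yields on day four. Keep palmitic acid if it beats ethanol, credit the solvent if both rise equally, and use plain ≥98% BSA if neither rises.

## Where it applies

These effects hold for Sigma-Aldrich BSA and undialyzed clusters made by microwave at pH 11. Treat the dose as a starting value for other suppliers, proteins, heating methods or purified clusters, where the gain is untested. The long-term stability and cell compatibility of supplemented clusters are unknown.

By default, choose non-defatted ≥98% BSA for use as supplied. For the highest yield, use defatted ≥98% BSA with six equivalents of palmitic acid.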